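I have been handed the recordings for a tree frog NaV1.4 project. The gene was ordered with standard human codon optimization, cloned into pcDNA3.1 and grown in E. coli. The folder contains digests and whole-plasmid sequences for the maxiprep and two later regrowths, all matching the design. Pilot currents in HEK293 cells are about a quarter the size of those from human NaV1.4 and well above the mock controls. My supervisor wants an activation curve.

Does this construct need any work first? Some sodium channel genes keep rearranging in E. coli even after codon optimization. If independent clones showed deletions, I would have the gene resynthesized to differ as much as possible from the native DNA while keeping the protein unchanged. But this maxiprep matches the design, and so do both regrowths, so the plasmid is stable. Intact channel genes can give modest currents. I will transfect the existing preparation, record voltage steps alongside mock controls, and fit normalized conductance with a Boltzmann function.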